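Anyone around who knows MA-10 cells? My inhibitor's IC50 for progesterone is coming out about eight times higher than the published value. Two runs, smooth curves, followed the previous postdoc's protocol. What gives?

My best bet is that your protocol differs from the paper's. Two smooth curves suggest something systematic, and a cellular IC50 can easily move eightfold with conditions. Compare the methods in this order.

1. Check serum during treatment. MA-10 growth medium usually contains 15% horse serum, which can bind much of a lipophilic inhibitor, while many published assays are serum-free. Wash twice and dose without serum, or match the paper's protein content.

2. Compare the stimulus. hCG, cAMP analogues and 22R-hydroxycholesterol make different steps limiting, and added substrate can outcompete an enzyme inhibitor. Match both agent and concentration, and confirm that the published value came from intact cells.

3. Suspect the stock, especially if you inherited it. Degradation, precipitation or a concentration error shifts the curve without spoiling its shape. Make it fresh from powder and do the serial dilutions in DMSO, keeping final solvent at 0.1%.

4. Look at timing and density. Long incubations and crowded wells can deplete the compound, while slow-acting inhibitors need preincubation. If the paper is vague, try 30 minutes of pretreatment, then two to four hours with 1 mM dibutyryl cAMP, at about 70% confluence.

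One plate should settle most of this. Run old and fresh stock under both your conditions and the paper's, using eight half-log concentrations in duplicate, with basal and stimulated vehicle controls. If fresh stock restores potency, you have your answer. If the paper's conditions do, test serum alone next. Keep samples within the progesterone standard curve, since stimulated MA-10 medium often needs substantial dilution and a saturated immunoassay hides early inhibition. Also check that the fit reaches both plateaus.

If the gap remains, thaw an early-passage vial and run a reference inhibitor, ideally one from the same paper. If both compounds are shifted, the difference probably lies in the cells or assay, and you can reasonably report your own IC50 with its conditions and the reference value alongside.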